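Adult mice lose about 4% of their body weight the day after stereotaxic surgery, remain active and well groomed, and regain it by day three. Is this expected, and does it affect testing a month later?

Yes, this is expected, and it should not affect testing a month later. A 4% loss is about one gram in a 25 g mouse, and mostly reflects reduced eating and drinking around anesthesia. Normal activity, good grooming and a return to baseline by day three indicate an uncomplicated recovery.

There is no need to change your procedure or exclude these animals. Between now and testing, I would do the following:

1. Finish the analgesia in your approved protocol, typically 48 to 72 hours, even if the mice look well.
2. Check weight and the incision daily for the first several days, then weekly. Weigh at the same time of day, since normal daily fluctuation can approach the loss you saw.
3. Keep providing warmth during recovery and moistened chow on the cage floor. If you use gel food, introduce it before surgery so that it is familiar.
4. Call the veterinary staff if loss reaches about 10%, continues beyond day three or returns later, or if you see hunching, lethargy or an open wound. Humane endpoints are commonly 15 to 20%, but your protocol sets the limit.
5. Handle the mice briefly for three to five days before testing, and compare them with controls that had the same surgery and recovery time.

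If the groups diverge in weight weeks later, look to the experimental manipulation, since that would be a separate effect from this early dip.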